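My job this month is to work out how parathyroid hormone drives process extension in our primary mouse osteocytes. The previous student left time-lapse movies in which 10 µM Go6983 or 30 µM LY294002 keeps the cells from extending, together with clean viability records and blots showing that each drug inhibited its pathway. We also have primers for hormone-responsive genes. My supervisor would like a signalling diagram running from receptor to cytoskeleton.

It is tempting to write in PKC and PI3K, but each rests on one compound. Both compounds reportedly affect L-type calcium channels, so I might be seeing the same block twice. The blots show that the kinases were inhibited without showing why extension stopped, and more movies would not settle that.

I will begin by listing each drug's known off-targets at these concentrations and marking overlaps.

The most valuable wells will hold unrelated inhibitors. LY294002 gets wortmannin, at no more than 1 µM, as its partner. Go6983 gets a pseudosubstrate peptide, whose isoform coverage I need to check. If cells are scarce, I will drop a pathway before dropping a partner. A negative result only counts if inhibition lasted, so I will replenish the unstable wortmannin and check phospho-Akt and PKC substrates through the final frame.

Next come nifedipine and diltiazem, separately, to block the channel with two drug classes. Everything gets a dose series with and without hormone. Needing much more drug to stop extension than to inhibit the kinase would point elsewhere.

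I also want activators without hormone. PMA asks whether PKC activation suffices, although it misses atypical isoforms and cannot test necessity. Forskolin and 8-bromo-cAMP cover the receptor's canonical route. If they work, I will try selective PKA and Epac activators, and test a PKA inhibitor against the hormone.

I will score transcripts separately from shape. Preserved gene responses under channel blockade would suggest a working receptor and separate branches.

A kinase enters my diagram only when independent perturbations agree. If its second inhibitor works biochemically but spares extension, I will label the old hit probably off-target. The channel faces the same test, because its blockers lose selectivity at high doses. It stays a dashed line until I have knocked it down and measured whether the original drugs reduce calcium entry.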